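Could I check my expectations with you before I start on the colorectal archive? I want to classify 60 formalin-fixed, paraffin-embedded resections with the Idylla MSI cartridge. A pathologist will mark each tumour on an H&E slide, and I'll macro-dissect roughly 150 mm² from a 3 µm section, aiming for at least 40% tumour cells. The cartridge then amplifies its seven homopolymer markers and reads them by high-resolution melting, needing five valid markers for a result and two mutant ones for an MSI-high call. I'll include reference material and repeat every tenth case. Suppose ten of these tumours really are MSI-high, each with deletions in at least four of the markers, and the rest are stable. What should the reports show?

You should get ten MSI-high reports and fifty microsatellite-stable ones, with the six repeats agreeing with their first runs and the reference material reading as specified.

The one thing that makes me pause is the 3 µm section, since that is thinner than the usual 5 or 10 µm. What the cartridge needs is enough tissue volume, though, and 150 mm² at 3 µm comes to 0.45 mm³. That is the same as 90 mm² at 5 µm, comfortably above the usual minimum of about 50 mm² at that thickness, so your area makes up for the thin cut.

Tumour content is also fine. At 40% tumour cells, even a deletion on just one allele would account for roughly a fifth of the copies of that marker, which the melt analysis should readily distinguish. You are at about twice the 20% tumour content the assay asks for. Formalin fragments DNA, but the amplicons are short and designed for this material. A badly preserved block could occasionally give an invalid result, which you would see flagged and could rerun.

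Then there is the calling rule. Each unstable tumour has at least four mutant markers and needs only two. Even if two markers failed, and both happened to be mutant ones, you would still have five valid and two mutant. The stable tumours should show zero mutant markers, or occasionally one, and stay below the threshold.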